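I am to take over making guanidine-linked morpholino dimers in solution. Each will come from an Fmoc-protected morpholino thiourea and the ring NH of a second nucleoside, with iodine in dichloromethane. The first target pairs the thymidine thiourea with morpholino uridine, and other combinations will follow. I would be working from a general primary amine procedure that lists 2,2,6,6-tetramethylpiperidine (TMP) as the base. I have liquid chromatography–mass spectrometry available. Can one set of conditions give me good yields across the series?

What catches my eye is that the base has an NH, just as my intended partner does. In the thymidine–uridine coupling under these conditions, TMP competes for the activated thiourea despite its bulk. Its adducts are the major side products, and the guanidine yield drops. So for the first target I will use a large excess of N-ethylmorpholine (NEM), which has no NH, increases the yield and spares Fmoc.

I will begin with the following amounts and workup, and confirm them on a small scale.

1. I will dissolve 0.11 mmol of the amine in 2–4 mL of dry dichloromethane.
2. I will add 0.12 mmol of iodine, then 1–2 mmol of NEM, then 0.10 mmol of thiourea.
3. I will stir at room temperature until product stops accumulating, checking at 15, 30 and 60 minutes.
4. I will evaporate, extract with ethyl acetate, wash with aqueous thiosulfate and purify.
5. I will compare 5, 10 and 20 equivalents of NEM and settle where the yield plateaus.

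The later pairs are an open question. TMP may get its chance because the partner is also a secondary amine, but the solvent or that particular thiourea could be the reason instead. If it competes in the others too, copying the general procedure would cost me material throughout the series.

Each new pair therefore gets two small reactions, one with TMP and one with excess NEM. I will inject the crude mixtures and compare product areas against an internal standard. The neutral masses I need are thiourea + amine − 33.99 Da for product and thiourea + 107.16 Da for the TMP adduct, with 222.07 Da subtracted for Fmoc loss.

Where both reactions are poor and no adduct appears, I will check solubility, water and activation. Where TMP gives a good yield with little adduct, I will keep it. Wherever NEM gives clearly more product, I will write NEM into the procedure.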